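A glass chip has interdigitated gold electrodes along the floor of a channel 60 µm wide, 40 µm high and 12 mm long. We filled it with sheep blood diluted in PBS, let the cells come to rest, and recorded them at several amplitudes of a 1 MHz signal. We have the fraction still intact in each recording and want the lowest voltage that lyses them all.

A cell lyses according to the field it meets, which is roughly E = V × g, where V is voltage and g depends on position. The factor g peaks at electrode edges and is small over their centres. In PBS at 1 MHz, negative dielectrophoresis pushes resting cells to those centres. Your recordings therefore describe sheltered cells, which can survive voltages that lyse cells carried across the edges. Speed also sets exposure time, so the quantity to measure is a threshold at each flow speed.

Mean speed is flow rate divided by cross-section. Here, 13 µL/hr gives 1.5 mm/s and an 8-second transit. Pump steadily, confirm that intact cells exit, and apply your highest voltage. After several transits, score complete lysis if cells still enter but none leave or accumulate. Switch off, check that they reappear, and let the chip cool. Descend in 1 V steps until survivors emerge, then repeat at other speeds.

Reject runs whose outlet approaches 50 °C, and verify each lowest clearing voltage by counting effluent cells.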